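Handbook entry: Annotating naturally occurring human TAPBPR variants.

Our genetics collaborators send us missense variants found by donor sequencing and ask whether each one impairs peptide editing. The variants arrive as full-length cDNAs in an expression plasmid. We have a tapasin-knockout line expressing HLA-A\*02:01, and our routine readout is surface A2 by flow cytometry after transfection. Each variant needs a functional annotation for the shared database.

1. **Reclone each luminal domain onto the HLA-G transmembrane domain.** The plasmids as supplied can make a defective editor look normal. Even the TN6 mutant, which does not bind folded MHC-I, rescues A2 when it keeps its native anchor and tail, probably by assisting partly folded molecules inside the cell. The HLA-G fusion travels to the surface, and its rescue is abolished by TN6.

2. **Retain the originals for a separate chaperoning annotation.** Empty vector supplies the baseline. Consider a core-disrupting mutation as the inactive control, since TN6 cannot fill that role here.

3. **Qualify the assay with wild type and TN6 in both backbones.** Convert fluorescence to (mutant − vector)/(wild type − vector), using the matching wild type. Native TN6 should be high and fused TN6 close to zero. Withhold editing annotations if fused TN6 still rescues.

4. **Score the variants and record total and surface TAPBPR.** Poor expression or trafficking can hide an active luminal domain. A well-expressed variant that reaches the surface as a fusion, but rescues only in native form, is a candidate for defective editing.

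5. **Assess possible gains of function in the fusion.** For pooled interface variants, sort cells with high A2. Prioritize mutation-tolerant sites, including those near the MHC-I α2 helix, and stronger enrichment in the fusion, which points toward engagement of folded molecules.

6. **Verify with purified ectodomains, because rescue is a proxy.** Monitor fluorescent peptide loading by polarization, using a moderately stable placeholder to keep spontaneous exchange low. Fit a single exponential at each TAPBPR concentration, then compare the rate-versus-concentration slopes.

7. **State the limits.** These expectations come from overexpression in one line and may not describe a donor's endogenous protein. Requalify other allotypes, since even the wild-type fusion fails to rescue HLA-A\*01:01.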